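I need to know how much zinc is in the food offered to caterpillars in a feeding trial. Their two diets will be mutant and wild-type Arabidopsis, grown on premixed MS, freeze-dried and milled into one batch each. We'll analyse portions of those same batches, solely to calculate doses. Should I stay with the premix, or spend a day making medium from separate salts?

Stay with me through one possible objection. You would be measuring plants raised on a bought mixture, and whatever its maker adds can leave a mark that gets read as a trait of the organism. Commercial MS can include citrate, which is outside the standard recipe and can reduce seedling iron and pull genotypes apart in zinc. Anyone asking what the mutation does should start from individual salts and treat citrate as a separate variable.

But that only misleads when the value is attributed to the genotype or carried over to other plants. You will measure the very powder that the caterpillars are offered. Citrate may well alter its zinc content, and your analysis will include any such change. Keep the premix, and calculate each dose from that batch's measured concentration.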